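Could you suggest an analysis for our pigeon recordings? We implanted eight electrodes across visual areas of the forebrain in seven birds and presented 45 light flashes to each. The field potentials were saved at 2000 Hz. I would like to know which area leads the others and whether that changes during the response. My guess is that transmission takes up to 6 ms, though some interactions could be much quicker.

Keep the full sampling rate, run a General Linear Kalman Filter on each flash separately, and average only once you have connectivity values. At this rate, a joint fit of all 45 flashes with ordinary adaptation constants can track noise and obscure the leading area, even while reproducing the signals well. Downsampling would help it, but could erase your quickest interactions.

Begin with 12 lags to span 6 ms, and set both constants between 0.02 and 0.05. For every flash, turn the lag matrices A_r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). The squared partial directed coherence from area j to area k is |A_kj|² / Σ_m |A_km|². Average it across flashes and your band, then total each area's outgoing values. Expect the peaks to run a little late.

If anatomy identifies an input area, bootstrap its peak lead over the runner-up across birds and check that the 95% interval is positive. These settings have had little testing across preparations, so confirm that latencies are plausible and that the ranking survives nearby orders and constants.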